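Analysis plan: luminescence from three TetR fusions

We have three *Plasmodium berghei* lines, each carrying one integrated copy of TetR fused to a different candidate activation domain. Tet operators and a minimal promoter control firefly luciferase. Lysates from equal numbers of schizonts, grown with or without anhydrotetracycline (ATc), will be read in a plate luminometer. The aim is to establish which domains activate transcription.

The primary comparison will be against an added single-copy line expressing unfused TetR, matched for locus, promoters, reporter and protein level. TetR itself can drive expression in this parasite, so even an inert domain could yield light that ATc suppresses.

From untreated readings, we will calculate (fusion − wild type) / (unfused TetR − wild type), substituting fusion minus unfused TetR if the denominator approaches zero. A domain will count as active only if its line significantly exceeds unfused TetR across independent experiments. Suppression by ATc will be tabulated separately as switch performance.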